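On agar containing 1 mM indole, Pseudomonas can survive an otherwise damaging dose of ampicillin. A mutant lacking a drug pump may gain nothing from that concentration, yet be protected by less. Testing only the parent's dose makes the pump appear essential for protection.

Yeast that relies on a plant enzyme presents a related difficulty. The herbicide saflufenacil stops its growth better at pH 3, and carfentrazone at pH 6, for reasons not fully understood. Either medium undersells one compound. In both examples, optima differ, and one test point cannot distinguish a displaced response from an absent one.

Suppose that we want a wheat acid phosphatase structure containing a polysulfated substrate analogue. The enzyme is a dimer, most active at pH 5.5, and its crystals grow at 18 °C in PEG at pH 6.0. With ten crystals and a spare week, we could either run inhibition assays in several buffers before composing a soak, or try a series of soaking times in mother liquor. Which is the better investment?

Every crystal in the time series would experience pH 6.0, just as every mutant meets one indole dose and every herbicide one medium. Being near the catalytic optimum says little about the analogue's preference. With an acid phytase, such an analogue can be about a hundred times less potent at pH 5.5 than at 3.0. If the wheat enzyme is similar, which remains to be checked, ten empty maps could condemn a good ligand.

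Run the assays. Determine IC50 at fixed substrate from pH 6.0 to about 3, and for competitive inhibition calculate Ki = IC50/(1 + [S]/Km), with Km measured at each pH. Because a lattice may not survive the best value, select the most inhibitory pH that preserves diffraction. Soak there in fresh, strong buffer, around 0.6 M, with analogue near its solubility limit, and hold pH, buffer and ligand constant through cryoprotection.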